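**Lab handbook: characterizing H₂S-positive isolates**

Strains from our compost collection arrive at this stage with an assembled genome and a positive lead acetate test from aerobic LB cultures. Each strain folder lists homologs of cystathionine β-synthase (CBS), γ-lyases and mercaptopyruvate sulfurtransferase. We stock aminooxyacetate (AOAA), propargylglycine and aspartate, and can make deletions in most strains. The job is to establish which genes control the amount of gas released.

1. **Label each homolog as a producer or consumer using its annotated reaction.** This step matters most, because our assays report production minus consumption. Strong CBS hits often encode CysK or CysM, which use up sulfide by combining it with O-acetylserine.

2. **Predict each inhibitor's effect on both groups.** Going by its advertised target can give the wrong direction. AOAA attacks pyridoxal phosphate, which cysteine synthases also require. Where the CBS hits are cysteine synthases and another producer stays active, write down "AOAA increases H₂S." Keep that prediction for LB and low doses, since the sink can still matter under those conditions.

3. **Set up untreated cultures alongside separate treatments.** Begin with 50 μM AOAA, 7.5 mM propargylglycine for γ-lyases and 3 mM aspartate for the sulfurtransferase route. Expect propargylglycine to remove most staining when a γ-lyase dominates.

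4. **Hang 2% lead acetate strips above the cultures for about 20 hours.** Shorten exposure for all tubes if controls saturate, because a black strip cannot show an increase. Normalize to cell density so that growth differences do not mislead you.

5. **Quantify with methylene blue and titrate anything active.** The size of a rise must be measured for each strain, and higher AOAA doses may also block γ-lyases.

6. **Delete and complement suspected consumers as well as producers.** Increased release under both inhibition and deletion points to a sink. Also treat the cysK mutant with AOAA, which should add little if CysK is its target.

7. **Retest minor candidates with 10 mM cysteine in a strain lacking the main producer.** A small contribution from an enzyme such as SseA is otherwise easily hidden.

Do not skip step 6. Evidence for the AOAA rise is limited to *Shewanella oneidensis*, and CysK inhibition is inferred from genetics. AOAA can lower release where a true CBS produces sulfide. Test anaerobic sulfite or thiosulfate respiration separately, since it uses different reductases.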